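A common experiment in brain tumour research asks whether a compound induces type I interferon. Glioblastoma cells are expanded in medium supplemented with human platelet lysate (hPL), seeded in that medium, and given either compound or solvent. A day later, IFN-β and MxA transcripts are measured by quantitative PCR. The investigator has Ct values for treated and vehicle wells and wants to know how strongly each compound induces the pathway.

Each reading combines the compound's effect with the medium's, and hPL can itself activate IRF3 and raise IFN-β and MxA. Vehicle wells may therefore be stimulated already, which shrinks fold changes. Signalling persists even at 2.5% hPL. Move cells into 10% fetal bovine serum (FBS) without heparin for two or three passages, keeping a parallel hPL culture. Compare unstimulated phospho-STAT1, IFN-β and MxA, using the FBS vehicle as the reference for both. Test compounds in FBS once its baseline is low and stable. The evidence covers only one line and one lysate used with heparin, so this comparison matters.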